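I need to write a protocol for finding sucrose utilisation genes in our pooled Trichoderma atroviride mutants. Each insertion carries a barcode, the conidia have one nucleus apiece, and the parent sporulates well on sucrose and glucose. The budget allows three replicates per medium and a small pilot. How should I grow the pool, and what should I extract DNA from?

Whatever I harvest has to represent thousands of lineages fairly, yet this organism grows as a network. When new growth stays fixed to old, local good fortune doesn't get stirred away, and can outweigh modest inherited differences. A stage made of loose particles ought to be easier to sample evenly.

Mycelium from broth would be the network, and I'd risk mistaking slow-starting germlings for sucrose mutants. That is probably behind its dismal replicate correlation of about 0.1. Conidia are my loose particles, and those raised on plates give about 0.6, though the evidence is sparse and other protocol differences may contribute.

I'll use plates, then. I'll revive the library on rich agar with amino acids, nucleobases and vitamins, keep some fresh conidia as the reference, and spread the others on minimal agar with 1% sucrose or 1% glucose. At about 84 hours at 28 °C, I'll wash off each replicate's new conidia and mix them for extraction. The pilot must show agreement between replicates as well as loss of known pathway mutants.

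A mutant that merely makes few spores will look unfit too, so every sucrose hit must be depleted relative to the glucose plates as well as the reference.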